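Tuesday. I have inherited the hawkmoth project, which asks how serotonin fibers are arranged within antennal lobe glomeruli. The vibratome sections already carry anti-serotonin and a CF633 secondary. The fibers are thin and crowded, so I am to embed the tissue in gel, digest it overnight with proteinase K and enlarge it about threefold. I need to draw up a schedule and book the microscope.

Thin fibers could vanish once processing strips fluorescence and swelling dilutes the rest. My instinct says antibodies are useless after a protease, but enough binding sites can survive for another round to help considerably. I'll therefore reserve at least four extra days. After digestion I'll wash in PBS, repeat the primary exactly as before, wash, repeat the secondary, wash and then expand. I can't assume this works for serotonin, so I'll first compare it with a singly stained gel and one that never received primary, keeping the added round if specific signal improves.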